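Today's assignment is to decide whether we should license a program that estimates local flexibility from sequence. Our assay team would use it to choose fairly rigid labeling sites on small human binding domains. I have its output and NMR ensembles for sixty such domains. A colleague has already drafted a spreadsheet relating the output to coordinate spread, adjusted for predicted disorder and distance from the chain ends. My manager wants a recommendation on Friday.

What could pass that spreadsheet's test? Any loop finder could. An ordered loop in the middle of a chain usually varies more than the neighboring helix, and neither adjustment removes that contrast. We can find loops for free.

So my condition for buying is that the program outperform sequence-predicted secondary structure, coded as coil 3, strand 2 and helix 1.

I need to rebuild the spread column first, fitting the models ten residues at a time along the chain and averaging the RMSDs each position receives. Then each domain gets two Spearman coefficients, with ties given mean ranks, and d = ρ(program) − ρ(code). My manager gets both medians, the median d and a Wilcoxon signed-rank p-value. A slightly higher median could easily be chance.

I should also avoid demanding perfection. Roughly 0.6 would be very good, and 0.7 is about what simulation from a known structure achieves. I will confirm that on our domains with CABSflex. Even a pass will only support ranking candidate sites, without telling us how far a label moves.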